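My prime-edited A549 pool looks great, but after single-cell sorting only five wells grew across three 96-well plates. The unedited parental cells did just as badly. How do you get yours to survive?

A549 cells normally clone well, so with the parentals failing too, I'd suspect the sort first. These are the causes in the order I'd tackle them:

1. The sort may be damaging them. Use a 100 µm nozzle at about 20 psi, a viability dye and cells harvested at 60 to 70% confluence, and get them back in the incubator promptly.
2. The drops may be missing the medium. Have the operator check plate alignment and drop delay, and prefill wells with 150 to 200 µL.
3. Lone cells may need more support. Use 50% filtered conditioned medium with 15 to 20% serum, fill the outer wells with PBS, and allow two to three weeks. Adding 10 to 25 mM HEPES limits pH drift at the sorter.

To tell these apart, sort one plate and seed another by hand at 0.5 cells per well in the same medium, then inspect both the next day. Empty sorted wells suggest missed drops or immediate death, growth only after hand plating implicates the sorter, and failure in both points to the medium or cells, so test for mycoplasma.

As insurance, seed 100 to 200 edited cells in a 10 cm dish and pick isolated colonies after about two weeks. Freeze some pool now, and genotype those five survivors, since you may already have your clone.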